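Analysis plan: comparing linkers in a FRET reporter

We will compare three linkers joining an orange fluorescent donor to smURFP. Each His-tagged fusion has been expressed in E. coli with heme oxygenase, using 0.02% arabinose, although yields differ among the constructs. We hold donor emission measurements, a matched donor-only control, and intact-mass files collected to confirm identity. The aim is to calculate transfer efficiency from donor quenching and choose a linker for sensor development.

Measure the fraction of acceptors carrying biliverdin in every preparation before ranking any linker. Using denaturing LC-MS, combine scans spanning the apo fusion and its holo form, about 583 Da heavier. Deconvolute and take f = holo/(apo + holo), treating ionization as similar.

Empty acceptors cannot quench, and assigning one chromophore to every dimer would conceal differences between constructs. Strong induction can leave around four chains in five empty, whereas weak expression can fill both sites. A poorly expressed fusion could therefore win through better loading alone.

If f is low or unequal, we will re-express all constructs at 0.002% arabinose. We will then incubate 40 µM protein with 400 µM biliverdin in PBS with 10% fetal bovine serum, shaking for 24 hours at 37 °C, and repurify on nickel. Quenching will be compared only once repeat MS shows similar, nearly complete loading.

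Our expectations come from limited evidence on smURFP itself and may not hold for fusions, so each efficiency will be reported with its measured f.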